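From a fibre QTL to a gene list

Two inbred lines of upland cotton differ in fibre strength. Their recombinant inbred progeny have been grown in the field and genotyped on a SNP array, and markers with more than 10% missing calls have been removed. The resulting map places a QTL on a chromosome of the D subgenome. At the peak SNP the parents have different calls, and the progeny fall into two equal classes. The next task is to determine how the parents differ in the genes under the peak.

Before comparing alleles, establish that each parent has a D copy to compare. In an allotetraploid, a segment can be replaced by a duplicate from the other subgenome. A probe may then report the A homoeologue as a second allele, segregating 1:1 and mapping correctly although one parent lacks its target. Strictly D-specific probes fail instead, and the filter discards them. This explanation is inferred from limited evidence and its frequency is unknown, so test each locus. The first two steps matter most.

1. Restore the discarded markers and sort by physical position. Seek neighbours failing together in one parent and the same half of the progeny, even if a few working markers interrupt them. Score that block as present or absent and compare fibre strength between classes.
2. Amplify both parents with primers that bind A and D and flank bases distinguishing them. Sanger sequence the products. Double peaks at those bases indicate both copies, whereas A peaks alone suggest loss of D.
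3. If loss is indicated, align about tenfold long-read coverage to a contiguous assembly, preferably of the intact parent, excluding secondary alignments. Divide regional depth by the chromosome mean. D and A values near zero and two indicate replacement, while zero and one indicate simple deletion.
4. Split reads that change subgenome at the borders into 15-mers, discard those common to both subgenomes, and locate the switches with the remainder. Confirm both junctions by PCR and sequencing. Validate a junction assay on known heterozygotes before routine use.
5. Catalogue lost, duplicated and interrupted genes, searching the sequence for unannotated homoeologues. Compare sequence and expression by copy, since total expression can rise despite a loss. Establishing causality requires functional tests.

Where neighbouring markers call normally and both copies have normal depth, proceed with ordinary allele comparison.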